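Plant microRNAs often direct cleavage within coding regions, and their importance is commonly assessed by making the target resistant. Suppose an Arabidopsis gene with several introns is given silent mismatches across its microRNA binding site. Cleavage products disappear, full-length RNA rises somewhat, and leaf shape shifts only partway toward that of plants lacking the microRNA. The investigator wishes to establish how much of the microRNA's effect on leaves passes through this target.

Assigning the remainder to other targets is premature. Mismatches that preserve the protein can still introduce a splice acceptor. If an upstream donor uses it, the misspliced RNA may be destroyed, so a completely resistant allele gives too small an effect.

Examine the altered site in its surrounding sequence for a newly formed pyrimidine-adenine-guanine triplet, noting nearby pyrimidine tracts and branch points. Prefer codons that leave no such triplet.

The strongest check is a second kind of allele. Remove a few codons within the binding site without shifting the frame, and establish that the protein works and cleavage is lost. If the deletion changes leaves more, investigate before estimating. Sequence RT-PCR products reaching from ahead of the donor past the edit and native acceptors. Then test whether disabling the donor restores the missing effect. Include donor-only and deletion-plus-donor plants, because losing normal splicing can itself ruin the message and make this test uninformative.

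Use the allele without novel junctions for the estimate. Support for this artifact comes from a single yeast gene, so its occurrence in plants must be checked directly.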